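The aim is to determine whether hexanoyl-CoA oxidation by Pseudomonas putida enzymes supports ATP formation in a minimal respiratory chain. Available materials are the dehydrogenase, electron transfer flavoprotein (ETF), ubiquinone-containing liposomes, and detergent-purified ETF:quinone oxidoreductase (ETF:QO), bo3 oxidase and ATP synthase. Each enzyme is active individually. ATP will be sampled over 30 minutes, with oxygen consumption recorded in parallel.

The primary analysis will use only vesicles that received ETF:QO, oxidase and synthase together in 0.5% cholate, before desalting. Later ETF:QO addition is excluded because it sustains electron transfer yet can compromise ATP synthesis from approximately 0.5 µM, depending on the preparation. Tolerance of the NADH dehydrogenase NDH-2 at 1 µM will not justify an exception.

Batches will qualify if their ATP output with NDH-2 and NADH matches that of vesicles lacking ETF:QO. The endpoint will be ATP without gramicidin minus ATP with gramicidin. Oxygen consumption will establish electron transfer only.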